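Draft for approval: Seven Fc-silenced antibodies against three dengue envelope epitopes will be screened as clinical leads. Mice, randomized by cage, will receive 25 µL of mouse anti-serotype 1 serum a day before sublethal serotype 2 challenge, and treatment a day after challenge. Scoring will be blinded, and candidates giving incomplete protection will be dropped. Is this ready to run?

Comments: The obstacle these candidates must overcome comes from a different source than the one they will meet in use. Rejections under such conditions may reflect the obstacle chosen. Here, treatment probably involves competition with serum antibodies, whose repertoire differs between species. Limited evidence shows that antibodies failing against mouse serum can protect against human serum, so this draft risks dropping good leads. Revise it first:

1. Obtain primary-infection human sera, excluding serotype 2, ideally from two or more donors.
2. At each serum's peak enhancing dilution on K562 cells, measure suppression by each candidate. Across epitopes, this is a better guide than neutralization or avidity, though still provisional.
3. Pilot those sera in mice, since the 25 µL dose won't transfer.
4. Test all seven against each, with nonbinding, known protective and nonimmune-serum controls.
5. Eliminate on human-serum survival, keeping mouse serum only for ranking.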